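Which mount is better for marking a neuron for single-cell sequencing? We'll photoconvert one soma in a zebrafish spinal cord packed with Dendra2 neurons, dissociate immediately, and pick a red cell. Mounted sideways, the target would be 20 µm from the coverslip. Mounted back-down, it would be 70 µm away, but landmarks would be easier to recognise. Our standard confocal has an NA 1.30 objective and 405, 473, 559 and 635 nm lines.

You needn't worry about the mark fading, since you dissociate immediately. The important point is that you will use light to choose a cell among layered, equally sensitive cells, and then destroy the evidence of its position. A beam that drives a reaction by itself leaves a trail along its axis, and focusing deep into a specimen tends to lengthen the affected region.

With 405 nm light, either mount will give you red cells above and below the target. In a suspension they will look just like it, so you could assign a neighbour's transcriptome to your neuron.

Mount sideways and use primed conversion. Your microscope can do it without beam-separating optics. Blue light primes the protein and red light finishes the job, which probably explains why conversion gathers where the two focus together. Depth still matters: judging from gels, expect an axial width near 4 µm at 20 µm deep and 8 µm at 50 µm. At 70 µm, you couldn't count on it fitting within one soma.

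Measure the powers at the sample, aiming for 2–4 µW at 473 nm and 1–2 mW at 635 nm. Scan both simultaneously over a 4–5 µm circle in the soma's centre, at about 2 µs per pixel, checking with 559 nm between bouts. Success rates in tissue aren't established, so take a z-stack of every larva and dissociate only those with one red cell.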